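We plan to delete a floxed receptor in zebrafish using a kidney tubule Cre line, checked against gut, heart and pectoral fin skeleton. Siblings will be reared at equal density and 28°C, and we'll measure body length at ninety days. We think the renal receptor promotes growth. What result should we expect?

Your prediction depends on exclusivity that was checked in only a few places. Wider use tends to uncover other things answering to the same identifier. In Listeria, a PCR pattern assigned to one serotype also occurs in strains of others, which get miscounted.

A fish's length largely reflects its vertebral column, which your checks omit. You may get shorter fish, but unnoticed deletion there could give that result with no renal contribution.

This is only a suspicion for your line. In mice, though, kidney-directed γGT-Cre can recombine in spine while limb bone tests negative, probably causing malformations. Test dissected spine separately in several fish, watch for bent tails from hatching, and image adult vertebrae for wedging or fusion before attributing shortness to kidney.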